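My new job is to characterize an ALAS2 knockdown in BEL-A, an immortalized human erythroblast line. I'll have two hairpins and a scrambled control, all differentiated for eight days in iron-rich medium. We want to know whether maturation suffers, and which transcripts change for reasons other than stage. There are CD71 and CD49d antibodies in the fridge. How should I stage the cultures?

It would be easy to use one antibody and back it up with the other. But both measurements borrow their meaning from healthy cells, and if the perturbation breaks that link, I get two wrong answers and extra confidence. Genome assembly has this trouble: a plasmid present in the reads can be absent from both the assembled sequences and the graph, since the same processing produced them.

My common weak point is disturbed heme and iron handling. ALAS2-mutant HUDEP-2 cells can show less CD71 and less CD49d while being morphologically younger, possibly through iron overload. For BEL-A that's only a suspicion, but I could end up claiming that knockdown promotes maturation when it hinders it.

I won't count CD49d as confirmation, then. A colleague can code May-Grünwald-Giemsa cytospins, and I'll call the direction from nuclei and cell size, since low heme alters cytoplasmic color. A parallel arm gets 1 mM 5-aminolevulinic acid, which should raise heme and mature forms if my explanation holds. For transcripts, I'll leave the sorter alone, collect scrambled controls on several earlier days, and use one that looks no more mature than the knockdowns.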